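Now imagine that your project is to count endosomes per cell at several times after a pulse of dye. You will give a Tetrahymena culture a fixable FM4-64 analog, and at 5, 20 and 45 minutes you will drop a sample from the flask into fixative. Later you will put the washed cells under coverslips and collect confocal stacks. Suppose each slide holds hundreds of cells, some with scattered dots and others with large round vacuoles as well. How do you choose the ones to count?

Choose them by ordinary unbiased sampling. Pick a random starting point, move the stage in equal steps, and take every intact cell whose whole depth you can capture. Use the same size and intensity criteria for endosomes at all three times.

Some of you will have heard that Tetrahymena slides need to be imaged quickly. That advice concerns living cells held in polymer under a coverslip. Those cells can develop apparent multivesicular phagosomes, for reasons we have not settled, and the dye in them can fool you into counting them as endosomes. Qualitative evidence indicates that more cells are affected the longer they stay there.

But look at the order of our steps. The cells leave the flask and enter fixative, and only afterward do they reach a slide. They can no longer form anything. A normal food vacuole in one of these cells was there in the culture. You leave the vacuole out of your endosome count, of course, but you keep the cell. So lay out your grid and count the cells it gives you.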